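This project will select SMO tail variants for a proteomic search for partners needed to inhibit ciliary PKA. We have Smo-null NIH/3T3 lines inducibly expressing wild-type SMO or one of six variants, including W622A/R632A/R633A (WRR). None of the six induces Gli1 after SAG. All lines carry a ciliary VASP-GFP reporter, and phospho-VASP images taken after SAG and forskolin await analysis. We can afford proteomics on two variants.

Variants will be selected on measured reporter suppression, with Gli1 recorded separately. Selecting on Gli1 could waste half the budget, because WRR is expected to lower phospho-VASP despite failing to activate transcription.

We will first add A635S as the control for impaired suppression, imaging it beside null and wild-type cells. This substitution is designed to convert the pseudosubstrate into a substrate, although its signal need not reach the null level.

Cilia will be segmented on GFP in sum projections. In each channel, we will subtract the mean of a surrounding ring about ten pixels wide from the ciliary mean. We will then divide phospho-VASP by GFP and compare biological replicate means at matched ciliary SMO levels.

Only variants reading reproducibly above wild type will qualify. Those with low ratios will be listed as suppressing the reporter without inducing Gli1, with no claim that they bind PKA normally.

The evidence for these expectations is narrow and results differ between laboratories, so we will verify WRR and A635S in our lines before committing samples.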